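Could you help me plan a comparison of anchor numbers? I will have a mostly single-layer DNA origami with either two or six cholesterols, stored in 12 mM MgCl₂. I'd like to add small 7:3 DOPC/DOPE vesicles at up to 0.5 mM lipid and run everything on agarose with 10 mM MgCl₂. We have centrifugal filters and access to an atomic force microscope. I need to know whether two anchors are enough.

The standard approach is to keep the magnesium and count every vesicle-dependent shift as anchoring, but origami can bind those vesicles nonspecifically under your conditions. Two anchors could look sufficient when zero would look the same. This doesn't reproduce in every lab, and the support is only visual, so begin by checking.

Fold a zero-cholesterol version. Run it with no lipid and with 0.5 mM lipid in your present buffer, adding no NaCl, which might disguise the sticking.

Run the same pair without Mg²⁺. Use a 100 kDa filter to exchange the origami into 50 mM HEPES, 500 mM NaCl, pH 7.6, and make vesicles in that buffer. Run 1.5% agarose in magnesium-free 0.5× TAE at 65 V for 1.5 hours in ice water. Look for intact shapes on your microscope, and for one crisp lipid-free band, since mica mounting can bring divalent ions back.

If the control never shifts, stay with your buffer. If it always shifts, troubleshoot something else. If it shifts only with magnesium, compare two and six anchors without magnesium once the fold checks out.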